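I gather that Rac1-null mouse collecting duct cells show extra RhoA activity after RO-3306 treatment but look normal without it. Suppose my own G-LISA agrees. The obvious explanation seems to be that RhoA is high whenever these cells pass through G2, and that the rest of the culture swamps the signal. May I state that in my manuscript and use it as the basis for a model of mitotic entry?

You may offer it only as a hypothesis. The firm finding is that these mutants exceed controls under RO-3306 arrest while matching them in asynchronous and G1/S cultures.

To see why, treat a lysate as an average. If both genotypes have a G2 share f and differ only in that phase, by d, the asynchronous gap is f × d. A small f could hide a real d.

Arrest brings f near one but may add its own effect, e, for example by parking mutants closer to prophase, when RhoA activity ordinarily climbs. The arrested gap is then roughly d + e. Your readings would fit a positive d with no e, or a positive e with no d.

Separating them requires measuring d without the drug. Image a RhoA biosensor with a cell cycle marker, and compare genotypes among naturally cycling G2 cells.

For now, write that activity is elevated after 20 hours in 2 µM RO-3306, show the asynchronous and G1/S comparisons beside it, and do the imaging before building the model.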